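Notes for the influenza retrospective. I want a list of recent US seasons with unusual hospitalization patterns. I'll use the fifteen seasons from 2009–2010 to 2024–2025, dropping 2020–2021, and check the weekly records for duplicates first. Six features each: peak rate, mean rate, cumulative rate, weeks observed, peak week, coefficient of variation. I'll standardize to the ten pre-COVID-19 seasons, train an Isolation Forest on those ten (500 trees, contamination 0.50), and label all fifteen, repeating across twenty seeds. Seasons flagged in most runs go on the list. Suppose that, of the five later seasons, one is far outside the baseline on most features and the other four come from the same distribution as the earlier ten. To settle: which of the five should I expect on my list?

I should expect the extreme season plus about two of the four ordinary ones, quite possibly three. I can't predict which ordinary ones, and the labels won't distinguish them from the real outlier.

The cause is the contamination setting. A value of 0.50 puts the cutoff at the median anomaly score of the training seasons, so five of my ten baseline seasons get flagged however unremarkable they are. A new season from the same distribution has roughly an even chance of crossing that cutoff too. Its chance may be somewhat higher, because the trees were built around the ten training points. The extreme season should be isolated in few splits and flagged in essentially every run, but getting it alone among the five would take luck, roughly one chance in ten or less.

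Voting across twenty seeds won't remove the false flags. Each run uses the same seasons and the same median rule, and with 500 trees the scores barely move between seeds. Only seasons very near the cutoff will switch labels. An ordinary season that lies a little towards the edge of the baseline can be flagged twenty times out of twenty.

As planned, my full list would hold about eight of the fifteen seasons, and inclusion would mean only that a season is less typical than the median baseline season.

I'll rank the continuous scores instead, and compare each later season with baseline scores obtained by leaving out one training season at a time. I'll also inspect the standardized features, since a forest's score stops rising once a point is beyond the training range. Ten reference seasons can't support a precise false alarm rate, so I'll reserve "unusual" for seasons that stand clearly apart in the features as well as ranking high.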